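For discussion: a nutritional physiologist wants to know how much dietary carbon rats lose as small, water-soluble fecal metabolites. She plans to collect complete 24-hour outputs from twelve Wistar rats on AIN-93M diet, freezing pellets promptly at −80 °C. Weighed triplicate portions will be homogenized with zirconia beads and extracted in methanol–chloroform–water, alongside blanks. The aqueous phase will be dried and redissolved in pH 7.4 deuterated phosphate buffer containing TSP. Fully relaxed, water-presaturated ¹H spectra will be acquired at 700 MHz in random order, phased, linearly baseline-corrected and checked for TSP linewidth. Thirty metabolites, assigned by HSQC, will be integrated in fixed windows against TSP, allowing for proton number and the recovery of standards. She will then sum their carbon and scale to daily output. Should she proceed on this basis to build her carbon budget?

A carbon budget needs absolute amounts, so each integral must belong to the compound whose name it carries. Several threats to that accuracy are already handled. Full relaxation removes saturation bias, and the linewidth check should expose substantial binding of TSP to residual protein. Drying can lose short-chain fatty acids, and presaturation weakens peaks near water, but recovery standards should account for both, provided they pass through the whole procedure in fecal matrix.

The remaining difficulty is that a fixed window counts every proton resonating within it. Extraction removes most protein and lipid, but the aqueous phase can retain peptides, mucin fragments, oligosaccharides and other heterogeneous material. Their overlapping signals form an uneven background beneath the sharp metabolite peaks. A linear baseline correction removes offset and tilt while leaving those humps, so a window could return a respectable concentration even if its metabolite were absent.

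None of her checks would reliably expose this. Blanks contain no fecal background, and HSQC establishes that a compound is present without showing what share of the window it contributes. Spike recovery measures an increase, so the background cancels and recovery can look excellent while the native amount is overstated. Summing thirty windows then accumulates errors that mostly point upward, with weak metabolites proportionally worst affected. Conversely, compounds outside the panel are omitted, and there is no reason to expect those two errors to balance.

I would have her proceed with two changes. She should replace window integration with fitting of each metabolite's multiplets alongside an explicit broad background, inspecting the residuals on a few representative extracts before processing the rest. She should also enter the result as carbon in the thirty identified metabolites, which is only part of the small, soluble pool. I am fairly confident that the present method risks overestimating that subtotal, although the size of the bias cannot be judged without the spectra and could be modest if a few intense acid peaks dominate.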